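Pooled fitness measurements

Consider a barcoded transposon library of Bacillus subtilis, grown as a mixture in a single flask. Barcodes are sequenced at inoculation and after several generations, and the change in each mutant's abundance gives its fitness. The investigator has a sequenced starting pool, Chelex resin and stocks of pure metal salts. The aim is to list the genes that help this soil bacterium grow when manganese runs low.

The metals left in the flask determine which mutants can be found. Restoring everything except manganese looks rigorous, yet as little as 1 µM iron can rescue a mutant that copes badly with the shortage. Its barcode then appears neutral at any sequencing depth.

Omit manganese, iron and zinc together. Treat RPMI containing 1% casamino acids with Chelex, and restore only 1 mM MgCl₂ and 100 µM CaCl₂. After confirming that wild type grows, preculture the pool overnight in this base and sample its barcodes. Dilute 1:100 into five flasks: base alone, 1 µM manganese, 1 µM iron, 1 µM zinc, and all three. Harvest before the plateau.

Select mutants that decline in the base and recover with manganese, including those that iron also restores. Iron masking rests on one gene in one species, so let the iron flask show whether it applies here.

Since three metals are missing, specificity needs separate evidence. Rebuild each mutation in a strain lacking manganese importers, and ask whether the defect, measured against that parent, deepens.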